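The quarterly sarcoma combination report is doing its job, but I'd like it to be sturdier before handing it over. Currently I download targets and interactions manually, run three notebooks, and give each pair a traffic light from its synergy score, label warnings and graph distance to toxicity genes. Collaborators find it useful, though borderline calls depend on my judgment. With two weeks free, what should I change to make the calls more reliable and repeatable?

Turn your judgment into written rules, then test them. Spend week one merging the notebooks into one scripted pipeline, with dated data snapshots, locked package versions and thresholds in a configuration file. Let serious label warnings override graph distance, and add a gray light so missing evidence never reads as safe. Don't read raw closeness as risk, since synergistic pairs without warnings can lie closer to toxicity genes than antagonistic pairs with warnings. Hubs may explain this, so convert distances to z-scores against 1,000 degree-matched random target sets and recheck the direction.

In week two, check 20 to 30 pairs with known clinical tolerability, keeping graph distance only if it improves the calls. Otherwise, try random walk with restart followed by gene set enrichment. Shift the cutoffs by 10 to 20% and mark pairs that change color as borderline.

Finally, have a colleague run it and call ten borderline pairs unaided. Wherever you disagree, you probably have another rule to write down.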